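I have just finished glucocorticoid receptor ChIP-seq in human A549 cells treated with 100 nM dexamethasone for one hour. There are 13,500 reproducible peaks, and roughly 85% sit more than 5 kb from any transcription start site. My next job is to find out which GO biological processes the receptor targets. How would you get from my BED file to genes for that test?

Give promoter peaks, those within 5 kb of a start site, their nearest gene. Distal sites can bypass neighbors, so overlap those with pooled DNase and CAGE enhancers and take targets supported by ChIA-PET contacts or by CAGE or DNase correlations. Use the enhancers as originally delimited, because 1 kb extension generally backfires. Above all, assign each peak left over to its nearest start site. Known links are too sparse to stand alone, and discarding unlinked peaks forfeits their advantage. Finish with Poly-Enrich to account for how much sequence each gene receives.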